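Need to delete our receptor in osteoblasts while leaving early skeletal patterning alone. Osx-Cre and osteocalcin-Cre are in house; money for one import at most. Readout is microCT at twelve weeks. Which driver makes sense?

Use osteocalcin-Cre and save the import money. It comes on around birth in mature osteoblasts, well after patterning, and deletion carries through into osteocytes. Compare sex-matched littermates, include some Cre-only mice, and confirm deletion in marrow-flushed bone.

I'd switch only in these cases:

- If the receptor acts in osteoprogenitors, use Osx-Cre. The usual Tet-off line can be suppressed with doxycycline from conception to weaning, though activation takes weeks. It has its own growth and craniofacial defects, so Cre-positive controls on the same regimen are essential.
- If you need strictly adult deletion, import Col1a1-CreERT2 and give controls tamoxifen too, since it alters bone mass.

For microCT, ten mice per genotype and sex is a reasonable start, scanning distal femur and midshaft.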